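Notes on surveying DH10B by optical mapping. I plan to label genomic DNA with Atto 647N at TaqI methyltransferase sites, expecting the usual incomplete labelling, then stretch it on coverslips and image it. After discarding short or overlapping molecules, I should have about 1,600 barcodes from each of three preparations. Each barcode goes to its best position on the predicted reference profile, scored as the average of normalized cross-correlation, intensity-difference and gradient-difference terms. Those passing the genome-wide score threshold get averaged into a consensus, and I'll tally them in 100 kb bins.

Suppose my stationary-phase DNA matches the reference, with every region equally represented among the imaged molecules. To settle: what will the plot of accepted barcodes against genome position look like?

I have about 4,800 barcodes over roughly 47 bins, so around 100 per bin before filtering. If a third passed everywhere, I would see about 34 per bin, with counting noise near 17%. But a flat plot requires the chance of passing to be the same everywhere, and I doubt that it is.

TaqI sites occur every few hundred bases, so the microscope blurs them into an intensity profile. Some regions have strong clusters and gaps, whose pattern survives missing labels. Others have fairly even spacing, so random labelling supplies much of the observed variation and even a correctly placed molecule scores poorly. Normalization removes overall brightness but cannot equalize signal relative to noise. The intensity and gradient terms also depend on that same local pattern, so averaging them won't reliably cancel the effect.

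Is it large enough to matter? A molecule tens of kilobases long averages over some of the variation, but a threshold strict enough to reject genome-wide chance matches probably cuts through the distribution of true scores. As a rough illustration, shifting a region's mean score by half the molecule-to-molecule standard deviation either way changes 33% acceptance to about 18% or 53%. That threefold range exceeds counting noise, and such shifts are plausible with incomplete labelling. They would be harmless only if nearly all true matches cleared the threshold comfortably.

I therefore expect an uneven plot, with peaks at distinctive patterns and troughs, possibly near-gaps, at bland ones, recurring across all three preparations despite equal representation. The consensus will be thinnest in those troughs, and I shouldn't read them as deletions or the peaks as amplifications. I would simulate uniformly sampled barcodes with realistic lengths, labelling and noise, run them through the same pipeline, and use the resulting acceptance profile to normalize counts or set local thresholds, marking poorly recovered regions as uninformative.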